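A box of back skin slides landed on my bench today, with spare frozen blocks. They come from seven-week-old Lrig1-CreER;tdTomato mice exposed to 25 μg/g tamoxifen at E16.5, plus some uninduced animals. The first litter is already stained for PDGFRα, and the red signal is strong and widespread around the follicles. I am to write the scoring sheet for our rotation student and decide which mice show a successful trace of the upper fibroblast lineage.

The easy rule would be to pass mice with red upper dermis and fail those with red reticular dermis. That could discard the best-induced animals. Weak induction marks mostly arrector pili and dermal papilla, whereas efficient induction reaches a whole layer deeper than the two-lineage model suggests.

I will use the stained litter as a pilot to measure efficiency, since the dose cannot tell me that. If recombination is efficient, the sheet will say to expect label in papillary dermis, dermal papilla and arrector pili, with many labelled sheath cells and some reticular fibroblasts. The fat should be mostly negative, apart from the odd Sca1+ cell. No mouse fails for reticular label. Leakiness gets judged from the uninduced animals.

The student will then work through these steps.

1. Record hair cycle stage and compare only matched skin. Current Lrig1 expression is scarce in telogen but approaches half of fibroblasts in anagen.
2. Draw compartments from anatomy, separating the sheath from interfollicular fibroblasts and mature adipocytes from neighbouring stroma.
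3. For each mouse and fibroblast compartment, calculate the labelled fraction as red PDGFRα+ cells divided by all PDGFRα+ cells.
4. Stain spare sections for Sca1 to identify deep red cells. Dlk1 protein is gone in adults, and CD26, although papillary in newborns, now marks most reticular fibroblasts.

I will not set a permitted reticular percentage. The expected pattern rests on limited adult histology with no controlled dose series, so we need our own measurement. Nor will I call the deep cells migrants, since recombination in weakly expressing cells and later mixing both remain possible.

If the project needs to distinguish the two lineages, I will request a Dlk1-CreER cohort induced at E16.5, whose label should stay deep in adult telogen skin. Any later treatment experiment will also need identically induced vehicle controls.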